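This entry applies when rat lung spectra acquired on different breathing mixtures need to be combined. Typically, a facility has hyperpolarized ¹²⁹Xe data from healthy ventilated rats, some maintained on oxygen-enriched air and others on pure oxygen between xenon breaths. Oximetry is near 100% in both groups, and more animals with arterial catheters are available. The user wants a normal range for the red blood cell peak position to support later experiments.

Calibrate against arterial oxygen pressure (PaO₂) in your own rats before pooling. Equal saturation may not mean equal shift. In pigs, the red cell peak moves down as oxygenation increases, contrary to human blood, and apparently drops about 2 ppm between 40% and 100% oxygen despite saturated hemoglobin. Rats reportedly share the direction, but the evidence is sparse, and neither the pig nor the human calibration should be borrowed.

1. Choose several oxygen levels spanning your protocols, including intermediate ones. Randomize their order or finish by repeating the first.

2. Keep lung inflation fixed and wait about 20 minutes at each level. Measure PaO₂ immediately before scanning. Leave any gadolinium until the end, because it could alter the shifts.

3. Fit the time-domain signal with Lorentzian gas and red cell lines and a Voigt membrane line. Start from your averaged rat spectrum. If a fitted frequency sticks at a limit, check whether the bounds were written for humans.

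4. Record both gas-referenced shifts and the gap between the dissolved peaks. A true red cell response changes the gap and leaves the membrane almost still. If both peaks move equally, examine the gas reference.

5. Regress red cell shift on PaO₂, allowing for repeated measurements in each rat. This step matters most, because saturation cannot distinguish these conditions. Compare a straight line with shift = a − b × ln(PaO₂), particularly if you include low oxygen levels.

6. If you later predict PaO₂ from spectra, keep linewidth and its interaction with shift only when they improve predictions in rats left out of the fit. For localized spectra, compare the same lobes.

Quote the normal range at a stated PaO₂, and keep older scans without blood gases grouped by oxygen setting. Do not extend the curve to diseased lungs or treat it as a validated regional oxygen measurement.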